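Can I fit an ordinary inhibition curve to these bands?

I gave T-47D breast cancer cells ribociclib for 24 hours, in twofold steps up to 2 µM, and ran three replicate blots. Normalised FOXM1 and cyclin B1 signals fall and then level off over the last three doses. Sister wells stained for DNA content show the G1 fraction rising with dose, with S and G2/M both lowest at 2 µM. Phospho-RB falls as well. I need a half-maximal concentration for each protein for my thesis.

Best answer: A band in a whole-culture lysate averages over cells in every phase of the cycle. G1 cells contain little FOXM1 or cyclin B1, and G2/M cells contain a lot. As CDK4/6 inhibition gathers cells in G1, the average sinks towards a floor.

That shape can break when an inhibitor is concentrated enough to reach CDK1 or CDK2. Cells may then collect in G2/M, and the bands strengthen again despite continued arrest. Your DNA staining answers that concern, because G2/M is smallest at your highest dose. Together with the falling phospho-RB, it indicates G1 arrest through the top of your series.

So yes, use the usual four-parameter curve:

signal = bottom + (top − bottom) / (1 + (dose/IC50)^h)

Here h sets the steepness. Make sure the exposures are within the linear range, express each loading-corrected band relative to vehicle on its own blot, and fit each protein separately. Inspect the residuals, then report the IC50, its confidence interval and the plateau for a 24-hour exposure over the range tested.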